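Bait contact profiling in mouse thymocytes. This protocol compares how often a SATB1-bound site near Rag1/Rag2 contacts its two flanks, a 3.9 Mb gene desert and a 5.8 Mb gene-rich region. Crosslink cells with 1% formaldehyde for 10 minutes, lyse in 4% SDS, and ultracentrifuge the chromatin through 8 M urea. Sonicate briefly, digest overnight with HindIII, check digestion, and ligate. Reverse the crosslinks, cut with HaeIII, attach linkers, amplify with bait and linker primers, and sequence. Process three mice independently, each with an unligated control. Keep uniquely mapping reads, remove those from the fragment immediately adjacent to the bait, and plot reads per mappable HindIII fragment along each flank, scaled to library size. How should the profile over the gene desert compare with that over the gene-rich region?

Contact frequency falls with distance from the bait, so the flanks should be compared at matched distances. Gene deserts tend to be rich in repeats, which could lower their uniquely mapped read counts, but plotting per mappable fragment largely deals with this. The unligated controls reveal signal that does not depend on ligation, and three mice show which features reproduce.

The remaining difference should mainly reflect chromatin organisation. The Rag locus is active in developing thymocytes, and SATB1 helps bring its regulatory elements together. Active regions preferentially contact other active, gene-rich chromatin, whereas large deserts usually lie in the inactive compartment, often at the nuclear lamina. The urea purification strips away loosely associated proteins and retains crosslinked complexes, and both flanks undergo it in the same tube.

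Expect an asymmetric profile, although its magnitude must be measured. Beyond the bait's immediate neighbourhood, the gene desert should show low, sparse signal, while the gene-rich flank should show more frequent contacts, with peaks extending farther from the bait.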